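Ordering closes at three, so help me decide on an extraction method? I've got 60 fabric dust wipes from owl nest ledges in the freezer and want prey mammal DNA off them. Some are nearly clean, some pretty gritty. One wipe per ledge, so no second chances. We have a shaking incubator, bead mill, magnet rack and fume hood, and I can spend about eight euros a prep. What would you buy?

I'd buy DNeasy Blood & Tissue with extra ATL, AL and proteinase K, plus Zymo OneStep inhibitor removal columns for the dirty extracts. That should average near eight euros, but check your prices.

- Shake each wipe overnight at 56°C in 1 to 2 ml ATL with 50 µl proteinase K. Skip milling, which mammal traces don't need.
- Squeeze out the fabric, pellet the grit and freeze half the lysate as your second chance.
- Add one volume each of AL and ethanol, load in stages and elute in 60 µl.
- Clean up extracts that are brown or amplify better diluted.

If the grit is mostly soil or droppings, choose PowerSoil Pro instead, budget permitting. Either way, first try two mock dusty wipes and a blank.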